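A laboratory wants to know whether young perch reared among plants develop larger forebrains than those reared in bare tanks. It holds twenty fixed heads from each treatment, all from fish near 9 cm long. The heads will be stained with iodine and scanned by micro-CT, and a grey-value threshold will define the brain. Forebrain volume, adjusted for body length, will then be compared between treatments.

A quick comparison could mistake a shadow for missing forebrain. Reconstruction assumes that a material attenuates X-rays equally wherever it lies along the beam. Iodine-laden lenses break that assumption by filtering out the softer rays, so tissue between and beside them can read too dark. Darkened voxels fall below the threshold and drop out of the volume. If rearing also affects eye size, this error could imitate a treatment effect. Calibrating against air and water rescales all voxels alike and cannot repair it.

It follows that both lenses must come out before staining. Keeping the head moist, make a small opening at each corneal margin, divide the suspensory ligament and accommodatory muscle, and withdraw the lens without traction. Retain the eye cups to protect the optic nerves and brain.

The braincase needs no opening. Try four days in 50 mL of stirred aqueous 1% iodine and 2% potassium iodide (w/v), fresh each day.

The bias has not been quantified, so look for bands near the orbits before thresholding. Report regional shrinkage too, since unbuffered stain can reduce widths by roughly a sixth.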